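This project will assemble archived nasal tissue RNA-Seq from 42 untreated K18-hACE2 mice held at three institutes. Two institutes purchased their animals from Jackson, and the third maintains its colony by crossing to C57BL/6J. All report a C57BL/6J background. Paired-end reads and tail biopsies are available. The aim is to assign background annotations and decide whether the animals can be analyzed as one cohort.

Nnt status will be determined for every mouse, including purchases. Because the line derives from C57BL/6J × SJL/J, neither provenance nor backcrossing guarantees the C57BL/6J deletion.

Retained exon 2 and deleted exon 9 will be extracted from a full-length transcript and checked against the deletion boundaries. BBDuk will identify exact 31-base matches in raw reads, with each pair counted once. Gene-level counts are unsuitable because both alleles are transcribed.

Animals clearly expressing both exons will be annotated as carriers. A homozygous deletion call will require no exon 9 reads and an expected count comfortably above five, calculated as 0.5 × exon 2 count × the exon 9 to exon 2 ratio in similarly prepared carriers. PCR for both alleles will resolve the remaining animals and carrier zygosity.

Genotype will be stored separately from source. Carriers will not be labeled pure C57BL/6J, nor will the deletion be taken as proof of purity. Before pooling, genotype will be tabulated by institute, then modeled as a covariate if separable or reported as confounded if not.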